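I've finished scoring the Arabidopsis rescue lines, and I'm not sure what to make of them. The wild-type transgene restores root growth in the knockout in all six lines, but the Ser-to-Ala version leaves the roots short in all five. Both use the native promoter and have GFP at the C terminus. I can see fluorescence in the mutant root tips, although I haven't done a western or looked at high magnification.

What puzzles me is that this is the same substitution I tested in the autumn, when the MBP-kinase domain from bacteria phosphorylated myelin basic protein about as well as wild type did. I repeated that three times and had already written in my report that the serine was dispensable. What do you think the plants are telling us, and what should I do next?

The serine is probably needed in the plant, perhaps for regulation, partner binding or localisation. An isolated domain on a generic substrate would miss all three. The maltose-binding tag might also have hidden a folding or activity defect, particularly if the serine is in the activation loop, and repeats with the same fusion wouldn't reveal that.

1. Run an anti-GFP western beside the rescuing lines first, since fluorescence could come from cleaved GFP or too little intact protein.

2. Compare localisation by confocal microscopy.

3. If both match, immunoprecipitate each version from seedlings and assay it, ideally on a real substrate. Lower activity suggests faulty catalysis, activation or substrate recognition, while normal activity points towards partners. If it's lower, retest bacterial mutant and wild type with the tag cleaved and with a second tag.

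Start Ser-to-Asp lines now, as rescue would support a role for phosphorylation, though failure wouldn't exclude it. Amend your report to "not required for in vitro activity of the kinase domain as an MBP fusion".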